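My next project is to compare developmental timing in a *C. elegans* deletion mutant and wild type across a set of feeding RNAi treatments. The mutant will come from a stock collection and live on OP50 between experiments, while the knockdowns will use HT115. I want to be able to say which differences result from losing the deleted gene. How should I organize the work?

Developmental time reflects a worm's whole genome together with its food, so a mutation that is almost invisible on one diet can dominate on another. RB2355 is severely delayed on HT115 but not OP50, with no RNAi involved. The cause is a mutation in the copper importer *chca-1*, rather than its listed *lev-1* deletion. I shouldn't assume this is common, but PCR and healthy OP50 plates cannot exclude it in my stock.

First, after genotyping, I will time egg to mid-L4 for mutant and wild type side by side, on OP50 and on my actual empty-vector HT115 plates. This comparison matters most. On each food I will subtract the wild-type time from the mutant time, then see whether the gap widens on HT115.

Those lawns must be pure. Just 1% OP50 lessens the *chca-1* delay, so I will use bleached eggs and avoid chunking from maintenance plates.

If the gap does not widen, the stock's growth is cleared, though its other traits are not. If it widens, I will put an independent null on HT115. Normal growth of that null, provided my allele is also a null, would make me suspect the background. I will also outcross, genotype the resulting lines and time them on HT115. A line that loses the deletion but stays slow points to a second mutation. Conversely, if independent alleles share the delay and a wild-type copy rescues it, it belongs to my gene.

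I can also add 10 µM CuCl2 to the HT115 diet, which fully rescues the *chca-1* delay. Rescue of my stock would suggest a copper problem without naming a gene.

With no extra delay, I will start the knockdowns. With a background delay, I will switch to an outcrossed line that retains my allele and grows normally on pure HT115, or to the independent null if loss of function is all I need.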